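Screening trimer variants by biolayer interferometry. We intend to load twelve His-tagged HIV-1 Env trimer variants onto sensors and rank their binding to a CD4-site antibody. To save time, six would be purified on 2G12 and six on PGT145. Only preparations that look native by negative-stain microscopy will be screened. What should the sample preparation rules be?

Purify all twelve variants with the same column antibody, because it can alter binding far from its own epitope, even in native-looking trimers. Before any switch, do the following.

1. Divide one harvest between both columns, matching elution and size exclusion, to isolate the column's effect.
2. Titrate the CD4-site antibody, 2G12 and PGT145 by replicated, equally loaded tag-capture ELISA, because shifts can go either way.
3. Verify differences with another harvest and surface plasmon resonance, to exclude a one-off.
4. If binding differs, use the column that better preserves the CD4 site throughout. Otherwise, let yield and cost decide.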